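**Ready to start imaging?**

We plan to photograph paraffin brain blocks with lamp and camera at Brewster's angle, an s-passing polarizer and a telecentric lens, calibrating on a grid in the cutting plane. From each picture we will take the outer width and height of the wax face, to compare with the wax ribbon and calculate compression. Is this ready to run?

**Best answer**

Foreshortening would be the obvious objection, but an affine correction from your grid handles it.

You are imaging by mirror reflection, which favours surface finish and probably swamps light from the material within. That becomes a problem when the answer lies in internal contrast. People segmenting brain at exactly this angle get faint gray/white boundaries under knife marks, and have to move the lamp a few degrees, short of revealing buried tissue.

Your pictures may well look just as poor inside. But you measure only the outer edge of the wax, where the reflecting face ends, and tissue contrast cannot move that edge. Keep the lamp at Brewster's angle, apply the calibration and measure as planned.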